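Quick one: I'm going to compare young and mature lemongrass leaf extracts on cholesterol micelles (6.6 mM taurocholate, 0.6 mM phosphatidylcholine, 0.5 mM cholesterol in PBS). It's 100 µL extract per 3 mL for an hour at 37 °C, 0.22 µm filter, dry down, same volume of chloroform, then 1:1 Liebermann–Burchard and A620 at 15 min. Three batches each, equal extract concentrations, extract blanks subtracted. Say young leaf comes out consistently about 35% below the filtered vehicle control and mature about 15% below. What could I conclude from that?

If I follow a cholesterol molecule, it starts in a taurocholate and phospholipid micelle only nanometres across, which passes the filter easily. During the hour with extract, it either stays there or joins a precipitate or large aggregate that is retained. What passes is dried, dissolved in chloroform and converted to the coloured product. Solvent effects and ordinary filter losses are shared with the vehicle control, so a lower signal should mean less dispersed cholesterol.

I do wonder about its travelling companions. Micelles can carry plant sterols and chlorophyll through the filter, adding colour that a micelle-free blank would miss. Could that make mature leaf look weaker? Each tube holds about 580 µg of cholesterol, so the 20-point gap requires extra colour equivalent to roughly 115 µg. If I assume around 1 mg of extract per tube, sterols and pigments would contribute roughly tens of micrograms at most, before blank subtraction. That could trim the percentages but is unlikely to create the gap.

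I would conclude that both extracts reduce micellar cholesterol solubility in this model, with young leaf giving a little over twice the reduction at this concentration. That doesn't identify the active compounds or establish twice the potency, or reduced absorption in vivo.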